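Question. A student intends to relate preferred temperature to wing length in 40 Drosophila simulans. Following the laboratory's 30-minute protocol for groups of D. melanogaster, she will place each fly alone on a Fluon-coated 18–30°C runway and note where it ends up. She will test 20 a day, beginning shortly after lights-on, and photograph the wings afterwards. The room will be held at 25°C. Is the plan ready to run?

Model answer. A duration chosen for measuring many animals together has been carried over to measuring them singly. Such a wait may be longer than an individual needs, and repeating it stretches the experiment across hours in which the animals themselves can change.

Her sessions would exceed ten hours. In D. melanogaster, preference moves upward over the light period. If D. simulans does likewise, late flies will read warm regardless of their wings, and the extra scatter could conceal a real correlation.

The plan therefore needs a pilot. A single D. melanogaster settles in about three minutes, so one untracked reading then serves about as well as waiting 10–20. The reason for this speed is unknown, and it gives grounds only to suspect that a relative behaves similarly.

She should compare readings at 3, 10 and 20 minutes, starting with about a dozen D. simulans per duration and balancing the durations across testing times. If three minutes is enough, the later readings should show no shift that matters beside the differences she hopes to detect. She can then take one reading per fly at three minutes and, with two minutes of handling, finish each day's 20 within a fixed two-hour afternoon window. If the readings are still moving, she should use the shortest stable duration and add days or runways to keep that window.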